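Bacterial mating is used to deliver editing DNA to as many recipient cells as possible. Adding donors helps only so far: with standard vectors, recipients are engaged repeatedly and can die, so a large excess can yield fewer edited cells. In general, the event that makes a product can also destroy it when overdone.

Exercise.

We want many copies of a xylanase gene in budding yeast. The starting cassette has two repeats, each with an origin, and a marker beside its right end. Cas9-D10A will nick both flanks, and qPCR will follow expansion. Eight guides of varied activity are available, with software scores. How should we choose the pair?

Solution. The choice sets how hard the process is driven, and the maximum may overshoot. Nicks correspond to matings, and added repeats to edited cells, so taking the two best guides risks losing yield. The mechanisms need not match, and no protective gene is known here as it is for mating.

The remedy, known from experiment, is unequal nicking. Two strong nicks can underperform or fail, while even a feeble partner can multiply a strong one's effect. Ignore the scores and measure solo expansion in the finished cassette, since the marker may alter a guide's effectiveness. Pair the strongest with an opposite guide a third to half as active, also try a weak one, and compare copies gained per generation in triplicate.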